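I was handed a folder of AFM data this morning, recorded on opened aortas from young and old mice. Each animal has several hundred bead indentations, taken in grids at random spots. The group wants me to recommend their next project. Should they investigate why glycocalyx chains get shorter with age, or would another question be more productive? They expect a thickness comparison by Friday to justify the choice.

Before recommending anything, I need to know whether the layer shortens at all. Excised endothelium has covered and bare patches, and a brush fit gives even bare ones a short length and a high modulus, because they stiffen with depth. If old mice simply have more bare area, pooling would send the group after thinning that never happened. Medians would not save me.

So I will get a deep Hertz modulus near maximum load and a provisional brush length L from every curve, including those without a modulus plateau. Then I will fit a two-component Gaussian mixture to their logarithms, keeping the best of many random starts. Long and soft means covered, while short and stiff means bare.

For each mouse, I need the covered fraction and, separately, the geometric mean L of covered sites only. Falling length would support the shortening project. Falling coverage with steady length would point toward patch loss.

The mixture always returns two groups, so I must see distinct clusters and contiguous patches on the maps. The approach rests on few animals and lacks staining confirmation. I will request a partial hyaluronidase digest, which should shift curves into the bare cluster without moving the centers much.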